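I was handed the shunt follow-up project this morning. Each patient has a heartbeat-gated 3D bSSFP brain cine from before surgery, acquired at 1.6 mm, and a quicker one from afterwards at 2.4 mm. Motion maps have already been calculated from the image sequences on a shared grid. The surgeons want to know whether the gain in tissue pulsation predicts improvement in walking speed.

First I need to know whether there is a gain. Above about 1.8 mm, phase-based optical flow can inflate displacement, and a shared grid with equal smoothing won't protect me. I would have expected averaging to shrink motion, but the estimator reads brightness, so mixed tissue and fluid might mimic movement.

The evidence is only qualitative, so I can't divide the bias out. I'll request follow-ups at 1.6 mm, plus duplicate volunteer scans under both protocols to compare their disagreement with repeatability. Until then, I won't correlate these differences with walking speed.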